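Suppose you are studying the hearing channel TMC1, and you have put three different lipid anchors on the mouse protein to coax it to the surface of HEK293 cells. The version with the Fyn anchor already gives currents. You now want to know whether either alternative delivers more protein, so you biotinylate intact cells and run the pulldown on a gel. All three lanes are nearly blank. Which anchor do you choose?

You cannot choose from that gel. The currents tell you that one construct reaches the surface, and your assay has nearly missed it. Sulfo-NHS reagents need exposed amines, and mouse TMC1 probably keeps its lysines out of reach. That is a prediction from modeling, still untested. Human TMC1 and mouse TMC2 label well, so always check the very construct you use.

Here, go to the confocal microscope. Put mCherry on the C terminus, mark the membrane with EGFP-CAAX, and use the Fyn and anchorless versions as your surface and retained controls. Pick clear-edged cells blind, holding settings and threshold rules steady. Add up the above-threshold green intensity, and ask what fraction comes from pixels that also pass the red threshold. That is your Manders coefficient.

Average it over independent transfections, and believe big differences only. Then blot isolated plasma membranes, normalizing to Na/K-ATPase and judging contamination with an ER marker and the anchorless protein. If both methods favor an anchor, take it to the rig, because location alone cannot predict current.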